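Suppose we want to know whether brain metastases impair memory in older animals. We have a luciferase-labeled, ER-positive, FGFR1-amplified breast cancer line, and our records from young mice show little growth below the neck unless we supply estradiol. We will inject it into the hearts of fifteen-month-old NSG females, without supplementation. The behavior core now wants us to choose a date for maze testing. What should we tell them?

Ask for a flexible window, and plan for most of these mice to develop body metastases too. An old host can support growth that required estradiol in a young one, even with its ovaries removed. Systemic illness could therefore masquerade as poor memory, or force euthanasia before testing. The evidence covers few lines, so first run a pilot at fifteen months. Image head and body separately each week, with humane endpoints for systemic burden. Then book the maze for when brain disease is detectable and the animals still move normally, if such a window exists.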